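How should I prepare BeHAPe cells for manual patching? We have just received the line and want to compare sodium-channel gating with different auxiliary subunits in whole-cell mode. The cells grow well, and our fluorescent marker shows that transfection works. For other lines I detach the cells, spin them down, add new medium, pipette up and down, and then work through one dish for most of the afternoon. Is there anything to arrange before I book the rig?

Yes, allow more than a week to make conditioned medium. New medium and repeated pipetting each make this line bleb, sometimes so badly that nothing seals, even with beta subunits restored.

Let the cells become confluent in IMDM plus 10% serum, and harvest the medium a week after that. Filter it (0.22 µm) and keep it at 4°C.

On the day before recording, 24 hours after transfection, take the cells off with Versene. Do the wash and resuspension in your conditioned medium, then put them directly through a 10 µm nylon mesh. Let the mesh do the separating and pipette as little as you can. A standard 35–40 µm strainer is too coarse.

Seed several 35 mm plastic dishes at different dilutions, still in conditioned medium, and patch smooth, solitary cells 12–16 hours later. Don't keep one dish going all afternoon, because you get roughly 30 minutes once it is in bath solution.

This is one lab's experience, and Versene has no reported comparison with trypsin. Expect some remaining blebs, and try a practice session to learn your yield.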